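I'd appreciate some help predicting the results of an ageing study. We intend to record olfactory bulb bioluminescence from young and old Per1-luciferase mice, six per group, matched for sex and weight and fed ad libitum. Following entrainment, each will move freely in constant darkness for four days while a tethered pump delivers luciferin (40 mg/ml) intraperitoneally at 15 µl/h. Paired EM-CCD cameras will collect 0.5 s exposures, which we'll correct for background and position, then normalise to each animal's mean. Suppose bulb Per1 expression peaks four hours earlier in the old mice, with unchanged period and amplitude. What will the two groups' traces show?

The light depends on luciferase abundance, but also on substrate supply and the optical path, so I'd check whether either could move the peak differently in the two groups.

Your pump delivers a steady 0.6 mg of luciferin per hour, avoiding the peaks that come with injections or drinking. Bulb luciferin probably won't saturate the enzyme, so daily changes in circulation, clearance and temperature could still modulate the signal. To hide a four-hour shift, though, that modulation would have to rival the reporter rhythm itself. As a rough example, a 10% modulation on a rhythm swinging 30 to 50% about its mean moves the peak by about an hour at most, and some of that would be shared between groups. A constant age difference in clearance would only change brightness. Levels will take a few hours to settle after the pump starts, so leave that stretch out of the fit.

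Older mice may also differ in skull transmission, posture and activity. A fixed loss of light disappears when you normalise to each animal's mean, and your position correction handles most of the movement effect. What remains should mainly be frame-to-frame noise, which will shrink when you pool exposures into bins of 30 to 60 minutes.

Finally, light lags transcription because luciferase must be made and turned over. That delay should be similar at both ages and cancel in the comparison. It would have to differ by hours to change your conclusion, and nothing here suggests that.

You should see two near-24-hour rhythms of similar normalised amplitude, with the old mice peaking about four hours before the young ones. Both may drift a little against clock time in constant darkness, but with equal periods the gap will persist across all four days. Fit each animal's phase relative to the previous light cycle before averaging, so that scatter in timing doesn't masquerade as reduced amplitude.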